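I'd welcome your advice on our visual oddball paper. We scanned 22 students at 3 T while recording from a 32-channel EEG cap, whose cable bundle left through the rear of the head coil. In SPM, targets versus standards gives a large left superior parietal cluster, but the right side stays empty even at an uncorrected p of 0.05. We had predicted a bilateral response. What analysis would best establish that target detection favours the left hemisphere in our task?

Begin by finding out whether right parietal cortex entered your model. EEG cables may dim the image beneath them until SPM treats brain as background. Losing an area in one student removes it from the group, which would leave it empty at any p-value.

1. Open all 22 first-level masks and the group mask over the anatomy, and quantify parietal coverage. Compare gaps with shadows in the mean images and with your bundle's position. Everything else depends on this.
2. If omitted cortex has signal, calculate C = G / M, with M a student's normalised, smoothed mean and G the average of those means. Exclude near-zero denominators, multiply their smoothed volumes by C, and refit both levels.
3. Look at the masks again. Should holes remain, reduce the intensity threshold and add an explicit brain mask.
4. Because evidence for this correction is sparse, regress the target effects on 1 − M / G to look for residual influence.
5. Compare temporal signal-to-noise ratio across hemispheres, as scaling cannot improve it. Then test left against right in equally covered homologous regions.

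If the right side's signal proves unusable, report that it could not be assessed and drop the lateralisation claim.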